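In ion-pair HPLC of E. coli extracts on at least one type of core-shell C18 column, the ppGpp peak starts to lose its initial shape after 30–50 runs, splitting into overlapping sharp and flat parts. This happens with tetrabutylammonium and phosphate at pH 6.0 and an acetonitrile gradient. It is easy to read this as a worn-out column, but replacing it would discard one that reportedly lasts about 250 runs.

**What should I do about the splitting?**

Wash routinely with 50 mM EDTA at pH 8.0 to restore the peak shape, first confirming that your column tolerates that pH. Rinse with mostly water before and after, since EDTA can precipitate in acetonitrile. The wash also sharpens triphosphate peaks. The best interval is unproven, so start with every 20–25 injections.

Accumulated metal ions, which EDTA binds, are the likely cause. The wash could also simply be stripping other deposits through its higher pH and ionic strength.

**How do I know whether to keep the column?**

Inject a freshly thawed ppGpp standard every ten injections and compare its shape with the new-column trace. If it deforms, wash, re-equilibrate and reinject. If the peak recovers, keep the column and continue routine washing. If it does not, suspect damage or other fouling, but replace the column only if the peaks you quantify on it, such as ATP and GTP, have also deteriorated.

**Does washing make ppGpp quantifiable?**

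Not reliably by UV in these extracts. Even with washing, basal ppGpp is typically undetectable and pppGpp goes undetected. Starvation-induced ppGpp is detectable but poorly resolved, often on a raised baseline. ATP, GTP and most other housekeeping nucleotides remain quantifiable, although GMP co-elutes with IMP.

**How should I measure ppGpp and pppGpp?**

Use a separate isocratic run on a strong anion-exchange column (5 µm, 4.6 × 150 mm). Elute with 0.36 M NH4H2PO4 at pH 3.4 and 2.5% acetonitrile, at 1.5 mL/min and 26 °C, detecting at 252 nm. Detecting basal ppGpp needs about 5 OD600 units of cells. This method quantifies ppGpp and induced pppGpp, but misses basal pppGpp and resolves other nucleotides poorly. Retention shortens with column age, and spiking standards into lysate every 10–20 runs is a workable way to confirm peak identities.

**What if my setup differs?**

A similar peak shape reportedly occurs in at least one other ion-pair C18 method. The timing of the splitting and the benefit of EDTA are unproven for other packings, hardware or bacteria, so monitor the standard and try the wash first. By default, use washed C18 for housekeeping nucleotides and anion exchange for ppGpp and pppGpp.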